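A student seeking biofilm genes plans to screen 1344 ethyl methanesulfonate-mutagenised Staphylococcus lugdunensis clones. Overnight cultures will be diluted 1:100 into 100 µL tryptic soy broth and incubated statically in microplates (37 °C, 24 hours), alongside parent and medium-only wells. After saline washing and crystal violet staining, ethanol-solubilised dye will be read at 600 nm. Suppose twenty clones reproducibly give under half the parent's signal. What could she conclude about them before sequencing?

The obvious reading is that the twenty clones carry mutations in genes needed for biofilm formation. Crystal violet reports the material left attached after washing, the parent and blank wells set the scale, and reproducibility argues against pipetting or washing accidents.

However, attached biomass depends on how many cells grew as well as how well they stuck, and nothing in this screen measures growth. The reading at 600 nm is of extracted dye, so it says nothing about the density of the culture before washing. A clone that reaches a third of the parent's density and adheres normally could fall below the cutoff every time.

That alternative is likely enough to matter. Ethyl methanesulfonate scatters mutations across the genome, and many more genes affect growth than specifically affect attachment. Twenty of 1344 is about 1.5%, a fraction that poorly growing clones could plausibly supply in large part. A 24-hour incubation lets mildly slow growers catch up, but it will not rescue clones with a low final yield or a severe defect. Selecting for low staining actively enriches for these.

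She should retest the twenty from density-matched inocula, recording growth curves in the same medium and static conditions. Total growth at 24 hours should be measured in parallel wells after thorough resuspension, ideally with viable counts where cells clump. Clones that grow like the parent but still stain weakly deserve priority. Those that grow poorly remain ambiguous, even after dividing stain by density, because the relationship need not be proportional. Linking any phenotype to one gene will then need sequencing and complementation, since each clone may carry several mutations.

As it stands, she can conclude only that these twenty clones leave less stainable attached biomass under these conditions. She cannot yet call them specifically biofilm-defective.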